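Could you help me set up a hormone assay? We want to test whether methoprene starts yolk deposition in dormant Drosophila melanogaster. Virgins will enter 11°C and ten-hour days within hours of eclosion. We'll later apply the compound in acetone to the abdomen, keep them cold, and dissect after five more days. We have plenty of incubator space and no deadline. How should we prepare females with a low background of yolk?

Your assay relies on a standing treatment to keep something switched off. Living systems often escape such suppression, probably by adjusting to it. Zebrafish larvae kept in the kinase inhibitor flavopiridol, for example, can regain phosphorylation of its target despite fresh drug daily, possibly by making more kinase.

Your suppressor is the cold, so a generous wait could leave you with ovaries restarting unaided. Yolky controls would mask a hormone effect, and you might call the compound inactive.

A very short wait also fails, which you couldn't guess from the fish. Roughly half of these females carry yolk at one to two weeks. Incidence bottoms out near three weeks, then climbs to about half by six to nine with no warming. You need to fit the assay inside that temporary low, whose timing and depth must be established for your strain.

Run an untreated pilot at weeks 0, 1, 2, 3, 4, 6 and 9, with four vials of ten each time, counting any stage 8 or later chamber as positive. Then centre your five days on the minimum, with acetone-only controls alongside.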